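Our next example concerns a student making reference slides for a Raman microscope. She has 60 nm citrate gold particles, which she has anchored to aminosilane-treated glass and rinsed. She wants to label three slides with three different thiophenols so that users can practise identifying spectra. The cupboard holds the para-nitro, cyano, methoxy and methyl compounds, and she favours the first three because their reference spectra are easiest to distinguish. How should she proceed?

Compare the spectra and take the three that are easiest to tell apart, just as she proposes. That decision determines how useful the slides will be.

Some of you may hesitate over methoxy. When citrate gold is suspended in water, only charge keeps the particles apart, and thiols reduce it as they displace citrate. Electron-donating substituents can then bring the gold out of suspension, so we would favour reporters with strongly positive Hammett constants. But look at where her particles are. They were anchored to glass before meeting any thiol, and they never have to be dispersed again. She has no reason to give up a good spectrum for the sake of colloidal stability.

So let us go through the ordinary procedure. First, she overlays the references and assigns each compound an identifying feature. Nitro has its band near 1336 cm⁻¹, and cyano has one near 2225 cm⁻¹. For methoxy, she looks for a band or pattern that the other two lack, remembering that all three have similar ring vibrations.

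Second, she records a spectrum from an unlabelled slide, so that she knows what the glass and gold contribute.

Third, working in a fume hood, she immerses each slide in a dilute ethanolic solution of one thiol. She uses separate dishes and clean forceps, because carried-over thiol will bind and appear in the wrong spectrum.

Fourth, she rinses away unbound material with ethanol and dries the slides gently.

Fifth, she measures several spots on each slide, keeping the laser power low, since strong illumination can chemically alter adsorbed molecules, particularly the nitro compound.

Finally, she confirms that each identifying feature appears on the intended slide and is absent from the others and the blank. She saves those spectra as the answer key, and the slides are ready for use.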